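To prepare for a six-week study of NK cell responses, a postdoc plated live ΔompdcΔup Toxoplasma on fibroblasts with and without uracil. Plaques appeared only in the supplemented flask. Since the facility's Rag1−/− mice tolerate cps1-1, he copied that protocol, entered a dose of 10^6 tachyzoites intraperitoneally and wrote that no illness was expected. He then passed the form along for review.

His flasks exclude revertants but miss slow growth on trace uracil. ΔompdcΔup starts dividing near 1 µM, roughly thirtyfold below cps1-1. Expect this dose to expand and kill Rag1−/− mice within about three weeks.

He should infect fibroblasts with washed parasites of each strain, add zero or 0.25–512 µM uracil in twofold steps, and count parasites in 50 vacuoles per culture at 32 hours. If growth begins far below the cps1-1 threshold, he should use cps1-1. Rescue by host uracil remains unproven, so a four-week pilot with humane endpoints should follow.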